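Calibrating a voltage-sensitive dye turns fluorescence into millivolts. Cells are bathed in increasing potassium, and each step's voltage is calculated from assumed ion permeabilities. Overstate those for sodium and chloride, and the calculated range shrinks, so a smooth fit makes the dye seem too sensitive.

Models that divide animal tracks into behavioural states often assume Gaussian scatter. That leaves almost no room for outliers, so the model explains an odd frame as a change of state, and long bouts fragment. In both cases, an adjustable quantity pays for an untested assumption.

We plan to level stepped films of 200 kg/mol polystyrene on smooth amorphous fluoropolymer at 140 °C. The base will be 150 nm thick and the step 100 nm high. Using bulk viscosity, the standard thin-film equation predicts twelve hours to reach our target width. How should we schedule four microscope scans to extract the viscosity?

The schedule and the fit both inherit something imposed, namely that the liquid is stationary at the substrate. Any motion that a model forbids gets credited to whatever it can still adjust.

| Case | Imposed | Distorted |
|---|---|---|
| Dye | Permeabilities | Sensitivity |
| Tracks | Gaussian scatter | Switching |
| Film | Zero slip | Viscosity |

Sliding speeds levelling, so your scans would come late and your viscosity would be too low.

The size must be known separately. On this coating, the slip length b plateaus near 300–350 nm above roughly 100 kg/mol, a scale set by monomer size times monomers between entanglements. Tens of nanometres applies only to short chains.

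Levelling accelerates by about 1 + 3b/h₀, where h₀ is the base plus half the step. Here that is sixfold, so scan after 15, 30, 60 and 120 minutes of annealing. Anneal an identical film on bare silicon alongside, and fit it with b = 0 to obtain surface tension over viscosity. Hold that ratio fixed, and fit only b on the fluoropolymer.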